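Molecules often bind poorly once deprived of whatever holds them in position.

In yeast two-hybrid tests, which report protein contacts through cell growth, trimming off a protein's membrane-embedded tail can erase a real interaction. The tail possibly forms the binding surface or lines up the partners.

Similarly, in plate assays, a protein may recognise a sugar mounted on albumin and miss it on polyacrylamide, perhaps because it is less accessible. In both cases, a convenient preparation gets mistaken for the molecule itself.

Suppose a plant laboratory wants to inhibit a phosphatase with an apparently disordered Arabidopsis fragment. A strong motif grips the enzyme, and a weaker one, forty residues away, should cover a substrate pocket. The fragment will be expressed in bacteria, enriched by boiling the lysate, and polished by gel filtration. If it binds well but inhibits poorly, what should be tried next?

Boiling is the convenience here. As a tail or carrier may present a binding site, local structure may present the weaker motif. Losing it would make a good inhibitor look feeble while the strong motif kept holding on. No sequence is missing, however, so the repair lies in handling.

Even fragments lacking a predicted domain may need a shape that doesn't return after denaturation. That rests on one protein pair, so for this fragment it is a suspicion. Make a native batch, lysed cold and never exposed to heat, urea or guanidine. Titrate both batches against a fluorescent probe for the substrate pocket. Much better displacement by native material, with little change in overall affinity, would implicate the boiling.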